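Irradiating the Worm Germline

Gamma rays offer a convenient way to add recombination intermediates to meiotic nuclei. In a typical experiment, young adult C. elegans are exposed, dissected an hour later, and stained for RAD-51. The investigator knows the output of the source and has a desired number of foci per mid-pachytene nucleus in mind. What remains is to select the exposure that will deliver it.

Select the dose from observed focus numbers. For wild type, allow for about 12 foci at 10 Gy and 25 at 30 Gy, and within that range use:

Dose in Gy ≈ (target foci − 5) / 0.7

A target of 26 thus requires about 30 Gy. Conventional yields of 2 to 2.3 breaks per nucleus per Gy would suggest only about 12 Gy, because they overstate induced foci threefold. The reason is unknown, and foci should never be reported as breaks.

Since the coefficients derive from one laboratory and experience elsewhere is mixed, a local check is necessary. Treat animals 22 to 24 hours past L4 with 0, 10, 20, 30 and 45 Gy, and fix after one hour. Score mid-pachytene in deconvolved stacks, omitting apoptotic nuclei, from at least six gonads per dose over two biological replicates. Interpolate the working dose and confirm it on new animals.

High doses also alter placement. From 60 Gy upward, foci no longer favor the outer thirds of chromosomes, so positional work is best done at 30 Gy or below.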